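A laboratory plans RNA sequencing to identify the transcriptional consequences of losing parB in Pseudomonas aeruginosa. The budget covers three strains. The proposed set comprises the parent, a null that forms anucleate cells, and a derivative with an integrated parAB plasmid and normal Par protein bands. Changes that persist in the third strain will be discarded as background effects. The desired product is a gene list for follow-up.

The list depends on whether the third strain is truly rescued, and its bands cannot establish that. An integrant may retain both segregation and motility defects with apparently normal ParA and ParB. Transcripts responding to those defects would stay altered, and the filter would throw away the very genes being sought.

Give the third place to a strain with the native locus restored. Use a counterselectable marker such as sacB to obtain the second crossover, and demonstrate by PCR and sequencing that no backbone, duplicate or null allele survives. Before preparing libraries, check swimming, swarming and nucleoids in all four strains under the intended harvest conditions, scoring 5,000 or more revertant cells. This also shows how your integrant behaves, which matters because its failure has been described only in a single genetic setting.

Retain expression changes that appear in the null and disappear on repair. Treat those surviving verified repair as possible background effects. Describe the retained genes as responding to the lesion, since accompanying loss of ParA or effects on adjacent genes may contribute.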